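A procedure that recovers sequences unequally returns a distorted inventory, and deeper sampling preserves the distortion.

Consider mapping transposons in pooled plants by PCR and sequencing. Each insertion has two junctions with the chromosome, yet their read counts can differ enormously, probably because their sequences amplify and align differently. Insisting on both junctions throws away real insertions.

Likewise, a bacterial genome assembled from short unpaired reads can be nearly full length and lack many of its transfer RNA genes. The repeats housing them are too long for a read to span. In both cases, absence from the output reflects the method.

**Worked case.**

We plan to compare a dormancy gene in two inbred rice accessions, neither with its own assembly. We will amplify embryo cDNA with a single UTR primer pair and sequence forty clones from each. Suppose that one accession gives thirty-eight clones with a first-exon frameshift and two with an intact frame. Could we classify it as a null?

This tally also comes through a single filter, and forty clones describe only what passed it. The intact form may be the counterpart of the weak junction, common in the embryo but poorly copied. Dismissing it could turn a working gene into a reported null. Unlike the bacterial losses, this one cannot be estimated from a reference, whose exon copies and UTRs may differ.

The classification is premature. A homozygous plant can express duplicated first exons, and differences in their 5′ UTRs can allow a change of primer to reverse the majority. Run both accessions from the beginning with two non-overlapping forward primers, tallying about twelve clones for each. Group clones by UTR and coding sequence together, since a distinctive UTR on the intact form would suggest another copy. If both forms recur, sequence the genomic region, assign each to its source and report both.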